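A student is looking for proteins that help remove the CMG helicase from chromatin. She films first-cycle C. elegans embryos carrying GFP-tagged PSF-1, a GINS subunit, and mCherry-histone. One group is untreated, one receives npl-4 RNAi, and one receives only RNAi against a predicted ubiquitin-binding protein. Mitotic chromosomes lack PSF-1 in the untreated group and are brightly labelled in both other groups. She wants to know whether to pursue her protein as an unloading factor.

**Question 1. When does scoring CMG on mitotic chromosomes give a misleading answer?**

It misleads when a candidate is depleted together with NPL-4, the mitotic signal disappears, and the loss is read as failed assembly. Depleting an activator such as SLD-2 also leaves little mitotic CMG, even though GINS was recruited in S phase. Separating those explanations requires filming the female pronucleus just after meiosis II, without npl-4 RNAi. Either defect prolongs chromosome condensation, but GINS is absent from the chromosomes when assembly fails and persists when activation fails.

**Question 2. Does that ambiguity affect this student's result?**

It does not, because her candidate RNAi, given alone, makes GINS remain on mitotic chromosomes. She has no missing signal to explain. GINS has been recruited and is still present when it would normally have gone, just as in her npl-4 control. Mitosis is the right stage for a question about removal, and filming the end of meiosis would not answer it. She can take the usual reading that the protein is a candidate unloading factor.

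**Question 3. How should she finish the experiment?**

She should continue with the mitotic assay.

1. Image all three groups with identical settings, using histone to match the mitotic stage.
2. Outline the chromosomes in the histone channel, measure PSF-1 within that outline, and subtract the nearby background.
3. Compare the candidate with the untreated and npl-4 controls across independent RNAi preparations, counting each embryo once.
4. Repeat with tagged CDC-45 to check that the retained signal represents CMG.
5. Verify depletion, and use a second, nonoverlapping RNAi fragment to guard against off-target effects.

Reproducible retention of both components would support a requirement for the protein in CMG removal. Showing that it acts directly on the helicase would take further work.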